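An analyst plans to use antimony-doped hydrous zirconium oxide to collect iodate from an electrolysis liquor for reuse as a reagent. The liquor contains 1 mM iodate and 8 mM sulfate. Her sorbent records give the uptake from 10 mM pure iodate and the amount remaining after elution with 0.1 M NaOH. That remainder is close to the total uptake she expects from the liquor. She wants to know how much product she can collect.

Question 1. Should she expect almost no product?

No. The residue is neither a fixed amount nor a fixed fraction. More dilute, sulfate-bearing feed loads less iodate but usually releases nearly all of it.

Question 2. Why wouldn't the irreversible sites fill with iodate first?

Resisting elution does not imply preferring iodate. Sulfate may block those sites, although this remains unproven.

Question 3. What should she measure?

She should load fresh sorbent with the liquor, rinse, strip with 0.1 M NaOH, and divide release by uptake over several acid-reconditioned cycles, reporting the first separately.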